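Few stained tumour cells in a blood sample might seem to mean that few are there. However, directly labelled antibodies against their marker, cytokeratin, miss most cells that express it weakly. A strongly expressing control line still performs well, hiding the loss. The general point is that success with an easy positive says little about a difficult one.

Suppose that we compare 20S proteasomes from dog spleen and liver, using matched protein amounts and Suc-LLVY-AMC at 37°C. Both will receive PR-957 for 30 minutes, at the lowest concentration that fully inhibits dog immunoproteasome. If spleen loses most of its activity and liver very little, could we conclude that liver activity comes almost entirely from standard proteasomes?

The conclusion treats failure to respond as absence, at a strength chosen on another target. Wherever thresholds vary, that risks overlooking whatever needs more.

| Cell counting | Proteasome assay |
|---|---|
| Bright control line | Immunoproteasome |
| Just enough stain for that line | Minimal PR-957 dose |
| Dim tumour cells | Less sensitive β5i-containing particles |
| Cells left uncounted | β5i activity called standard |

Liver β5i could therefore be underestimated, exaggerating the contrast between organs. The match concerns logic only, since the issue here is inhibitor sensitivity and a brighter readout would not help.

In human proteasomes, the β1–β2–β5i intermediate needs more PR-957 than the other β5i subtypes. The evidence is slight, and its application to dogs needs checking. Titrate the liver sample and dog references from 10 nM to 10 µM. Suspect intermediates if liver activity keeps falling after immunoproteasome is blocked but before standard proteasome responds. Then repeat the comparison at a dose that fully blocks purified dog β1–β2–β5i while sparing the standard form.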